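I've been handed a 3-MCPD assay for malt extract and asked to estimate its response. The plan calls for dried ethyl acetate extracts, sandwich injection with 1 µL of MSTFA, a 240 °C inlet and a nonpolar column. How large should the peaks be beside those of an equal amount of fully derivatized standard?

Nobody has compared this severe condition with a moderate one, and yields often turn downward when a step is forced. I recall that oversonicated bacteria give poorer protein-making extracts, possibly from released debris. My excess would be heat, which probably strips MSTFA from the liner mid-reaction. Promising equal peaks would likely overstate our sensitivity.

The best fixed temperature can be near 100 °C, under MSTFA's 130 °C boiling point. Even there I'd expect roughly a third of the reference area, and at 240 °C less. Since other labs don't all agree, I'll measure four injections each at 70, 100, 130 and 240 °C before quoting anything. If our inlet can ramp, I'll also try 60 to 250 °C at 2 °C/s, with 120 seconds splitless, hoping for about half.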